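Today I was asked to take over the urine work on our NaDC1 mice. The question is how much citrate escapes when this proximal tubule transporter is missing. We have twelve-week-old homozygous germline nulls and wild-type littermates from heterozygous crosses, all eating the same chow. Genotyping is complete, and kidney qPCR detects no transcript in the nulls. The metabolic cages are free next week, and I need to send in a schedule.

The ordinary course is to confirm the deletion and go straight to urine collection. Its weakness is that a missing transcript need not mean a missing transporter. When a gene is switched off in an adult kidney, protein made beforehand can linger for weeks, particularly in cortex, and an early measurement understates the defect. In that setting I would allow about five weeks and follow cortical protein loss.

These animals, though, have carried two null alleles since conception. Their tubules never made functional NaDC1, so there is no old supply to run down. Waiting would only give me older mice. I will take next week's slot and work as follows.

1. I will match the groups for age and sex and keep their present chow and water. Citrate excretion responds to acid–base status, so both genotypes need identical feeding.
2. I will give them three days to settle into the metabolic cages, recording weight and intake.
3. I will make a 24-hour urine collection from each mouse, note its volume and freeze coded aliquots promptly.
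4. I will then take blood for citrate, creatinine and bicarbonate, and keep kidneys for the customary immunoblot validating the line.
5. I will multiply urinary citrate concentration by daily volume to get excretion, using the citrate-to-creatinine ratio as a check on incomplete collections.
6. I will compare genotypes with each mouse as one observation and report the difference with its confidence interval.

There is no call for doxycycline, a booster or a depletion time course. My write-up will say that the result describes lifelong absence on this diet, including any adaptation the kidney has made. If the difference proves small, leftover NaDC1 will not be among the explanations I need to pursue.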